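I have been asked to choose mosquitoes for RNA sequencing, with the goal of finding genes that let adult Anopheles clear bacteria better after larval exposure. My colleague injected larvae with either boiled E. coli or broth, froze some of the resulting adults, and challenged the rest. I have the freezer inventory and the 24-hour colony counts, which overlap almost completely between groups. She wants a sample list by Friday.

These counts arise after metamorphosis, so they reflect only whatever influence survives it. Dead E. coli probably disappears too soon, and I could be sequencing adults with no protection to explain.

First I will inject fresh larvae with live, tetracycline-sensitive E. coli, expecting adult loads to fall by over half. Untreated, broth, killed-cell and undegradable-bead groups will probe the persistence explanation, which is still tentative. I will challenge with a resistant strain, count on tetracycline, and submit samples only from cohorts that show better clearance.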